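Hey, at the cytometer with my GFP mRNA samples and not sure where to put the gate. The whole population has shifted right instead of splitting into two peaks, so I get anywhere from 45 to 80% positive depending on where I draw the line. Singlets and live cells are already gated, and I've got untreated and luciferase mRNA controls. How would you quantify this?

Use the median GFP fluorescence of all live singlets as your main readout, with no GFP gate. A whole-population shift is common with mRNA and usually means most cells express some GFP. Percent positive swings because your line cuts through a single peak.

1. Before acquiring the rest, check that the controls and brightest sample are on scale, then keep the detector settings fixed. Aim for at least 10,000 live singlets per sample.

2. Overlay the untreated and luciferase controls. Luciferase is the better negative, provided the carrier and dose match, because treatment itself can raise autofluorescence.

3. Report each sample's median as a fold change over the luciferase median. If that background is near zero or negative, subtract it instead. Summarise across independent transfections and show representative histogram overlays.

4. If you also need a percentage, set the threshold at the 99th percentile of the luciferase control and apply it unchanged to the matching samples. Call this "percent above control", since dim expressing cells will fall below the line.

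If the luciferase control has shifted nearly as far as the GFP samples, much of the signal is probably autofluorescence. Plot GFP against an unused neighbouring channel, such as 585 nm off the blue laser. Autofluorescent cells tend to follow the control's diagonal, while real GFP pulls away towards the GFP axis, so you can draw a sloping gate there.

While you're still at the instrument, rerun the luciferase tube at the end, after a rinse, to check that the baseline hasn't drifted.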